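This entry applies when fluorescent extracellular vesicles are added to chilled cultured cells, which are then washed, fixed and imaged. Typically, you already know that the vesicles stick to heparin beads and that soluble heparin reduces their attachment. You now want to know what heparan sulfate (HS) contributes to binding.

HS can obstruct attachment even when vesicles bind heparin and are blocked by it. For fibroblast vesicles on fibroblasts, expect removal from either surface to raise binding about 2- to 2.5-fold.

1. Set gain on a digested pilot, aiming for linearity from 0.1 to 5 times control. Settings chosen on controls may clip an increase.
2. Treat cells with heparinases I and III (1.2 and 0.6 milliunits/mL, one hour, 37°C). Include mock and chondroitinase ABC treatments to test specificity.
3. Separately, digest vesicles overnight at room temperature with half those doses. Repurify digested and mock vesicles by size exclusion, check size and brightness, and match counts so that inputs are comparable.
4. Verify removal by cell immunostaining, vesicle ELISA and a known HS-dependent ligand, because failed digestion resembles no effect.
5. Bind 5 × 10^10 vesicles/mL for one hour at 4°C, which suppresses uptake.
6. Measure fluorescence per nucleus with one threshold per experiment. Report exp(mean(ln(treated/mock))) across independent pairs, so that gains and losses count equally.

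A rise supports a barrier, and a fall supports attachment through HS. Findings differ between laboratories, so establish the direction for each pairing.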